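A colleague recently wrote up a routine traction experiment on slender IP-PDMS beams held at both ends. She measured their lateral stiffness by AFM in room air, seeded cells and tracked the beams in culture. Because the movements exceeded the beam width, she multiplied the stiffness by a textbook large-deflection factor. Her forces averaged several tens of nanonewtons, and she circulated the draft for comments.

The tracking can stay, but two choices inflate the forces. The first to fix is calibration in air. Such beams can become roughly six times softer on immersion, although subsequent warming and a couple of days in medium do little. The exact drop needs checking for each design.

The multiplier should also go. It assumes an untensioned beam, yet even wet beams can be three to eight times stiffer than such models allow. Shrinkage tension may explain this, though that is untested, and where tension dominates the multiplier overstates stiffening.

She should turn a chip through 90°, submerge it, and take slow curves on the substrate and at midspan. The calibrated tipless cantilever should have a stiffness k_c within threefold of the wet beam's. Then k = k_c/[(S − 1)cos²θ], where S is the substrate slope over the beam slope and θ is the tilt. Force is k times live midspan deflection. If the response bends within the cells' range, she should read force from the measured curve.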